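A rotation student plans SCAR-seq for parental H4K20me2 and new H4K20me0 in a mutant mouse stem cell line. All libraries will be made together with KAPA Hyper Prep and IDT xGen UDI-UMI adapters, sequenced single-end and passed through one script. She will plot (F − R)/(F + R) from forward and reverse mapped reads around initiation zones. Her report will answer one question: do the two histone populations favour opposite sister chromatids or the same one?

Her question concerns only the sign of one profile relative to the other, and both come from an identical workflow. That makes the usual score sufficient.

This combination of adapters, kit and single-end sequencing does appear to read out the complement of nascent DNA, which matters whenever someone names a strand as leading or lagging. For that claim, she would run a known control, such as H4K20me2 in MCM2-2A mouse embryonic stem cells, and first try one multiplication by −1 if its leading-strand profile came out mirrored.

Here, any swap would affect both marks equally. Two scores of opposite sign remain opposite when both are negated, and two of the same sign still match. Their magnitudes are unchanged too, so her answer is the same in either orientation.

The plan is approved as written. She should calculate (F − R)/(F + R) for both marks, overlay the curves and report whether they favour the same or opposite chromatids.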